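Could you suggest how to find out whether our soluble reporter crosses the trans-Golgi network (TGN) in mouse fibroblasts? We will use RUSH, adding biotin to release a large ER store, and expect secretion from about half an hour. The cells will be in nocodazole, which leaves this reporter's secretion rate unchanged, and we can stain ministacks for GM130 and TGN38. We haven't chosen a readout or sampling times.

Most people would ask whether nocodazole stalls traffic, but your unchanged secretion rate answers that. I would think instead about the large store, which empties gradually and leaves early and late travellers in the same stack. When one signal covers two populations, a change in one can hide a change in the other. An antibody that recognises both singly and doubly phosphorylated protein has this weakness: a drug can turn one form into the other while the band hardly alters.

For you, fresh cargo at the cis face could hold the fluorescence centre back while older cargo builds up in the TGN. You would see a plateau around the trans-Golgi, with secretion under way, and might infer bypass. HeLa cells can give that picture at 25–40 minutes, probably because of continuing influx. Findings vary among labs, so check whether your fibroblasts do.

Image out to at least 60 minutes, choosing an endpoint with an empty ER and a measurable Golgi, and ask whether cargo catches up with TGN38. During any plateau, fix cells for immunogold electron microscopy and score more than 15 stacks for separate cis and TGN peaks. Then add a furin cleavage site that gives a clear size shift. Passage should leave cellular reporter mostly intact and secreted reporter cleaved. Furin is mainly in the TGN but also occurs beyond it, so require the imaging to agree.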